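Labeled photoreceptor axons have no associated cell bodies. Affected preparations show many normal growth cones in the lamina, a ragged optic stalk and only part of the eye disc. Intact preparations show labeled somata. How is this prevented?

The cell bodies are almost certainly being torn away during dissection. A ragged stalk and partial disc indicate mechanical damage, and axons severed just before fixation still have normal growth cones. Prevent it by keeping all tension off the optic stalk.

Rather than pulling the mouth hooks out, cut the larva in half, invert the front end and fix it with the brain and discs still attached, using 4% formaldehyde for 20 to 30 minutes. Stain the whole carcass, which protects the discs during washes. Let it settle before removing liquid, and transfer it by the cuticle or with a cut, BSA-coated tip.

Do the final dissection in mountant on the slide. Cut the attachments to the mouth hooks with fine needles, steady the brain by the ventral nerve cord, and never grip the disc. Use coverslip spacers and avoid sliding the coverslip.

If tearing continues, inspect a few preparations after inversion, washing and mounting to find the responsible step. Exclude torn preparations from scoring by the same rule for every genotype, since you cannot assess their clone size or position.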